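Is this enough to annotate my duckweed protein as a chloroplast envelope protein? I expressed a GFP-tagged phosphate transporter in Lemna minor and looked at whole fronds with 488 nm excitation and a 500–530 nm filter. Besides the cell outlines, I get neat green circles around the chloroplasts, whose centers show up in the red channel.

Such circles can arise when a chloroplast's own fluorescence enters the green channel at its edge. Neither the circular shape nor chlorophyll's red peak rules this out. Before annotating, compare the circles' green-channel fluorescence lifetime with that of definite GFP, typically 2–3 ns, and the chloroplast interior, usually shorter. Alternatively, unmix spectra using GFP and unlabeled chloroplasts as references. Consider the envelope only if the circles prove to be GFP. The artifact is not well quantified, so check its brightness in untransformed fronds at identical settings.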